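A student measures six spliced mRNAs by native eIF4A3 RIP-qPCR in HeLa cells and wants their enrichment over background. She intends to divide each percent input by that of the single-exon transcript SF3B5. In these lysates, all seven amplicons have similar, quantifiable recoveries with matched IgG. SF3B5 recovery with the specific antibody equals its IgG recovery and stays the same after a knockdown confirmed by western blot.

**1. When would this kind of calculation mislead?**

It understates enrichment when the reference is itself bound, as intronless RNAs can be by eIF4A3 and Casc3. Experience varies between laboratories, so each reference needs checking under the protocol used.

**2. Does that concern apply to her samples?**

No. SF3B5 matches the control precipitation and does not respond to depletion, which makes it a valid negative here.

**3. How should she proceed?**

She should divide target percent input by SF3B5 percent input as intended, then summarize the log ratios across biological replicates.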